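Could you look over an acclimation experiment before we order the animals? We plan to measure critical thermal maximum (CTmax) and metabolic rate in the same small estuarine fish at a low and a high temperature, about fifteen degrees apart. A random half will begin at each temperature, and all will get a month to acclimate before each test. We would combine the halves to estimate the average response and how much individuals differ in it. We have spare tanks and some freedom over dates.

Find out whether your cold readings depend on what came before them. In Fundulus heteroclitus, fish acclimated and tested at 28°C have a CTmax about 1°C higher after a month at 12°C than fish tested cold first, along with a lower metabolic rate. No difference is detectable at the warm temperature. If your fish behave similarly, combining the halves will leave the effect in the average and pass it off as individual variation.

It could come from slow cold acclimation, hardening by the warm trial, or a lingering winter condition in the cold-first fish. You need not choose among these, since the following check tests your schedule as a whole.

1. Decide the smallest gap in each trait that would alter your conclusions.
2. Form two groups of about 15 spare fish, matched for source, size and holding history.
3. Keep one group cold. Give the other your warm acclimation, a warm CTmax trial and your month of cold.
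4. Measure both in the cold on the same days.
5. Calculate the difference in means and its interval, difference ± t × √(s₁²/n₁ + s₂²/n₂). A wide interval that includes zero does not clear the schedule. It must exclude the gap from step 1.

Should it fail, a single order may serve you better: about eight weeks cold, a test, about four weeks warm and another test. If both orders are essential, try six to eight weeks for the return to cold, minimize earlier warm CTmax trials, and verify in spare fish that the gap really disappears. Keep constant-temperature controls in either design to detect time and retesting effects.

Whenever you use both orders, fit a temperature-by-order interaction, contrast the orders at each temperature, and see whether your conclusions hold within each.

Order thirty extra fish for the check, plus controls. As individuals are your focus, start everyone cold unless the check clears your month.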